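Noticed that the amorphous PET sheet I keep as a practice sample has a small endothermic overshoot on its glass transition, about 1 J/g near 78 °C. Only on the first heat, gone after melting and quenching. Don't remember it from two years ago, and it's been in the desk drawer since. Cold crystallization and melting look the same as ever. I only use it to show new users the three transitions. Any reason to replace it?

No, keep it. What you're seeing is physical ageing, also called enthalpy relaxation, and it is normal for amorphous PET left at room temperature. Below the glass transition, the chains slowly settle into a slightly denser, lower-enthalpy state. On heating, the sample takes that enthalpy back as it passes through the transition, giving the overshoot.

About 1 J/g near 78 °C is entirely reasonable after two years in a drawer. Its disappearance after melting and quenching is the usual confirmation, and the unchanged cold crystallization and melting give you no reason to suspect degradation. The overshoot will grow only slowly from here.

If you'd like a plain step for teaching, you can erase the ageing in the pan without melting the sample:

1. Heat 5 to 10 mg at 10 °C/min to about 90 °C and hold for a minute. This is past the glass transition but short of cold crystallization.

2. Cool to about 30 °C at 10 to 20 °C/min. The sample stays amorphous, so no quench is needed.

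3. Reheat at 10 °C/min to about 280 °C to show all three transitions, with little or no overshoot.

I'd let new users see both heats, though. Overlaying them shows why thermal history matters, and teaches them not to mistake a relaxation peak for melting or let it distort their Tg reading.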